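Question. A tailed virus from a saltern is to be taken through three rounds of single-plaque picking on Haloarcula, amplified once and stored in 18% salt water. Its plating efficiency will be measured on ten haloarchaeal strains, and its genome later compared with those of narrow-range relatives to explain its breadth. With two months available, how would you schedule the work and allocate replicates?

Model answer. The plan treats an isolation procedure as proof that only one agent remains. Whenever that goes untested, a companion's abilities can be credited to the intended isolate. Replicates drawn from the same tube cannot reveal this, because they all inherit its contents.

Here a strain scores positive if anything in the lysate forms plaques on it. A second virus could therefore widen the apparent range, and the genome comparison would seek an explanation for breadth that neither virus has. For archaeal viruses this is a suspicion, but bacteriophage stocks can retain two unrelated members after three purifications, possibly because particles stick together or the host releases a prophage.

The range belongs to the stock until purity is independently checked, so schedule that first. Assemble reads de novo from the lysate to be assayed, inspect every well-covered contig, and look for mixed bases. Measure many intact particles by electron microscopy, looking for size groups before averaging. If two genomes and two tail lengths appear, pair them provisionally by comparing the ratio of tape measure gene lengths with the ratio of tails. Try separating the viruses on different hosts, and verify them again. Then plate perhaps three independent cultures per strain, identifying plaques from each susceptible strain by genome-specific PCR, with uninfected lawn as the control.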